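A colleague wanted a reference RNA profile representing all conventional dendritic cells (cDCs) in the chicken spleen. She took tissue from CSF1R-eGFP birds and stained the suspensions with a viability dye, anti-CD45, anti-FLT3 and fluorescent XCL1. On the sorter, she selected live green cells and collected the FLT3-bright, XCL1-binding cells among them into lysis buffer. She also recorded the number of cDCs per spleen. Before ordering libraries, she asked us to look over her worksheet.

The sort should be repeated without the green gate. Roughly a fifth of splenic cDCs in these birds show little or no eGFP, although they carry as much surface CSF1R as the others. The transgene does not faithfully follow the protein. Her lysates therefore represent reporter-positive cDCs and should be labelled that way, and her totals are too low.

For the next preparation, she should proceed as follows.

1. Draw a generous leukocyte scatter gate and select singlets.
2. Exclude cells that take up the viability dye, because dead cells bind XCL1 even without its receptor, XCR1.
3. Select CD45-positive cells.
4. Display all of them, green or otherwise, as FLT3 against XCL1 binding. Place the XCR1 boundary with a fluorescence-minus-one control and the FLT3 boundary at the lower edge of the distinct bright cluster. Weaker FLT3 staining includes macrophage-like cells.
5. Collect the entire FLT3-high XCR1-positive population.
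6. Only then record its eGFP distribution, using a non-transgenic bird to define negative.
7. Divide the events in the cDC gate by live singlet events, and multiply by the viable cells recovered from that preparation to obtain cDC number.

Before collecting, she should see that nearly all FLT3-high cells bind XCL1 and that the sort gate contains an eGFP-negative or low minority. If that minority is absent, she should look for a leftover green gate or acquisition threshold. Spare channels can confirm that both fractions are MHCII-high and lack MRC1L-B, CD3 and Bu-1.

Her earlier counts can be recalculated if the files contain all events, but the discarded cells cannot be restored to the lysates. She should not scale up the counts by a fixed factor. The one-fifth figure rests on limited evidence from young birds of one line, so she needs to measure the proportion in each donor.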